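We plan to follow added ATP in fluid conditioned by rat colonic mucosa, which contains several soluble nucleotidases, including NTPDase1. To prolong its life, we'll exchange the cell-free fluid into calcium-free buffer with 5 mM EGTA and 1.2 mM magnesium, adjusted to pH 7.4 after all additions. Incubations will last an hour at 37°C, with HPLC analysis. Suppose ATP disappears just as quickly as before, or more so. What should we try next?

Many people would blame acidification by EGTA, but you set the pH after adding it.

I would look instead at the expectation that a collection of enzymes will behave like its best-known member. When successive reactions have different catalysts, withdrawing an ion can stop one and leave another running, or even release it from restraint. Your buffer still supplies magnesium, which could support the first reaction while the second goes without calcium. You might then conclude that chelation had failed and add more EGTA, when it had worked and was turning your ATP sample into an ADP sample.

This can happen with the enzymes released from mouse bladder lamina propria, where EGTA plus magnesium speeds ATP hydrolysis but blocks ADP hydrolysis. The mechanism is unproven and findings elsewhere are mixed, so for colon it is only a suspicion.

To settle it, wash equal portions identically into four buffers: 1.8 mM calcium with 1.2 mM magnesium, calcium alone, magnesium with 5 mM EGTA, and EGTA with neither ion. Include EGTA plus 5 mM EDTA as a negative control. Give each 2 µM etheno-ATP and, in another tube, etheno-ADP, and take a time course, quenching in cold pH 4 buffer. If colon behaves like bladder, the magnesium and EGTA tubes should lose ATP faster while leaving supplied ADP intact. If ATP survives with both ions removed, use that buffer for your incubations.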